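Whatever develops slowly looks absent if I score it on a fast case's schedule. Today's reading offers two examples. Ultraviolet light damages DNA at once, but the drug illudin S probably needs activating first. Measured straight after dosing, sensitive cells copy DNA almost normally, though three hours later they are clearly slowed.

In cultured brain slices from normal mice, prions level off some two months before neuron loss shows. An endpoint adapted from faster, engineered tissue finds the neurons intact. The biology differs, but both measurements come before the consequence.

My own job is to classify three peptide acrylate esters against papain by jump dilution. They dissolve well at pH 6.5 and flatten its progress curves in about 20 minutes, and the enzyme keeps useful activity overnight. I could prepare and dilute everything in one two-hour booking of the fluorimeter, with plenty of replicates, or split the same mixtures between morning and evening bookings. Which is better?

The single booking assumes that once the visible change levels off, everything else has finished too. My flat curves resemble the prion plateau, and lasting inactivation would be the delayed damage. With cathepsin L, such esters can inhibit within 30 minutes but need hours to become irreversible, probably through a slow bonding step. For papain that's only a suspicion, but it would give me a false "reversible".

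I'll take both bookings, diluting 100-fold at 1 and 12 hours from 100 nM enzyme and 500 nM ester, each time beside an equally old vehicle control. A slow inactivator should show shrinking recovery, and if it's still shrinking I'll add later points. I'll write "reversible over 12 hours" only where substantial recovery holds steady.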